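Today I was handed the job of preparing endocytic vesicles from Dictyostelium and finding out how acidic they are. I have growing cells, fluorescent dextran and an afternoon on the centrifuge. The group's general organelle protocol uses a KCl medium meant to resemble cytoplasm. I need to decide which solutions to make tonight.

I need the acidity to survive every step, since ATP might not recover it afterwards. With monovalent ions much over 25 mM, these vesicles can cluster and alkalinize, probably as cations swap with their protons. So I'll drop the KCl and use 210 mM sucrose with 20 mM HEPES, taken to pH 7.3 with Tris, holding potassium plus sodium to 18 mM. I'll work cold and fast, with sucrose unchanged throughout. Experience elsewhere is inconsistent, so I'll also prepare a KCl portion at matched osmolarity and check clustering and pH myself.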